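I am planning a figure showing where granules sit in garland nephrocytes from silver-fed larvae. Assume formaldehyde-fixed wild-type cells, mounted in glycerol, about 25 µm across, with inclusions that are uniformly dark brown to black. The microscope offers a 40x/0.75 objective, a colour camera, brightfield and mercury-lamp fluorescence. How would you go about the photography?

Whenever a picture relies on a photosensitive deposit for contrast, I ask whether it has reached its visible form, because pale material is easily read as empty space. Silver inclusions can be just yellowish, and then they need an equal, deliberate UV exposure, about 10 seconds through the DAPI cube, to brown them before photography.

That step helps only when there is pale material left to darken. Yours are dark throughout, so you could expect little from it.

Go straight to brightfield with the 40x objective. Set the white balance on a clear area, and keep the exposure fixed and the background just below saturation. Since the granules lie at different depths, take several focal planes through each cell and merge them by focus stacking.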